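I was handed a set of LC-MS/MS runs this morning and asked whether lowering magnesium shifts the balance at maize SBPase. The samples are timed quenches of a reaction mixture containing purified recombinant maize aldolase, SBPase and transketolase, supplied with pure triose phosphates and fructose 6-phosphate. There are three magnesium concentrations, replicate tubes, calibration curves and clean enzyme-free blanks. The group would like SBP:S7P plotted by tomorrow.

Normally I would divide total SBP by total S7P, and the weakness of doing so is that it counts every molecule in the SBP peak as available substrate. With maize or cassava leaf extracts, that can be badly wrong. Much of their signal stays unlabelled in ¹³CO₂, because of either a separate pool or a compound that looks identical to the instrument. For leaves, I would need the fraction that labels, or a conclusion that held without SBP.

These tubes, however, contain purified proteins and known substrates. Only the enzyme sequences come from maize. Any SBP was made in the same solution that holds the SBPase, with no compartment to hide in and no leaf extract to contribute an unknown compound. The blanks are clean as well. Totals are the right quantities here, and labelling would add nothing.

I'll convert peak areas to concentrations, calculate SBP:S7P wherever both are quantifiable, and plot it against time for each magnesium level, showing the replicate spread. I'll put product formation alongside it and describe any ratio shift as a change in the balance among these enzymes.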